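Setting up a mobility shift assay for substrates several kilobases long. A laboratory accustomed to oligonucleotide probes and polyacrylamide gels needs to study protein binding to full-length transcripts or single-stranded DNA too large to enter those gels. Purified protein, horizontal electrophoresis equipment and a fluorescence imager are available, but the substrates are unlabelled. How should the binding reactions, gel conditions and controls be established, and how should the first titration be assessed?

Use native agarose gels and stain afterwards with SYBR Gold, which needs no labelling and keeps dye out of the binding reaction.

Start with 20 to 50 ng substrate in 20 µl of 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM DTT, 0.1 mg/ml BSA and 5% glycerol. For RNA, check integrity first and add RNase inhibitor. Titrate protein in twofold steps from about 5 nM to 5 µM, keeping storage buffer constant, and incubate for 30 minutes at room temperature.

Load without SDS on 0.7% agarose in 0.5× TBE and run cold at 4 V/cm for about two hours. If binding needs magnesium, include it throughout and omit EDTA. Run substrate alone, protein alone, a known binder if available, and a top-concentration reaction treated with SDS and proteinase K, which should restore the free band.

Progressive retardation is usual, since each molecule binds many proteins. Look ahead of the free band too, because some small basic proteins, such as HIV nucleocapsid, compact circular single-stranded DNA enough to speed it up. Count a faster band as binding if SDS and proteinase K reverse it. Plot mean migration against concentration, or loss of free substrate if it stays distinct, then repeat with finer steps around the midpoint. Treat that midpoint as a comparative measure rather than a Kd.

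Material in or trailing from the wells suggests aggregation and calls for less protein, more salt or diluting both partners together, while smearing from dissociation calls for a shorter run. If nothing shifts, lower the salt and check that protein exceeds the available binding sites.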